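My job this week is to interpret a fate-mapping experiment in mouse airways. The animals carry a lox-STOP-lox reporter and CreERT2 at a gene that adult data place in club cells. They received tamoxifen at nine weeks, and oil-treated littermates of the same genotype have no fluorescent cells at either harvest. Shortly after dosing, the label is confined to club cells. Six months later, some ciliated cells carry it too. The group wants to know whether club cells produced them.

I should first establish when the label was made. It needed tamoxifen, given at nine weeks, since the oil-treated carriers are dark. Recombination therefore happened in adults.

With a constitutive driver I would have more to do, because an embryonic pulse marks all descendants for life. Tnfrsf17 (BCMA) is the case I remember: adult expression and a direct reporter are confined to antibody-secreting cells, but its Cre labels everything, apparently owing to transcription at the 4- to 8-cell stages. For that kind of line, I would inspect every stage from oocyte through early post-implantation before trusting its specificity.

Here, any embryonic recombination would also have appeared in the oil controls. I have no reason to search embryo data, and the early harvest already identifies the starting population.

I will do the usual analysis, scoring the labeled fraction of club and ciliated cells at each harvest and treating each mouse as one replicate. The ordinary reading holds: club cells marked in adulthood gave rise to the labeled ciliated cells.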